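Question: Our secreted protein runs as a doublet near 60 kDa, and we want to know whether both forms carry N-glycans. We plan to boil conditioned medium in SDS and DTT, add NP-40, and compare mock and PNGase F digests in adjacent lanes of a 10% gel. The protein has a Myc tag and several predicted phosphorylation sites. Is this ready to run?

Best answer: People often worry that folding will keep PNGase F from its sites, but your boiling step deals with that. A subtler feature is that you are stripping one modification from a protein that may have two. One can hide the other's contribution, perhaps by obscuring a shift or blocking access. Indeed, a glycoprotein doublet can withstand phosphatase and PNGase F individually yet merge under both, so even a demonstrably active phosphatase can't exclude phosphorylation while the glycans remain.

That only misleads someone who is trying to explain the gap. You are asking whether each band carries N-glycans, and a band that drops after PNGase F does, whatever phosphate it also holds. The pair could descend together or become one, and your answer would be the same provided both moved.

Run the two lanes as planned, and score each band against its position in the mock digest.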